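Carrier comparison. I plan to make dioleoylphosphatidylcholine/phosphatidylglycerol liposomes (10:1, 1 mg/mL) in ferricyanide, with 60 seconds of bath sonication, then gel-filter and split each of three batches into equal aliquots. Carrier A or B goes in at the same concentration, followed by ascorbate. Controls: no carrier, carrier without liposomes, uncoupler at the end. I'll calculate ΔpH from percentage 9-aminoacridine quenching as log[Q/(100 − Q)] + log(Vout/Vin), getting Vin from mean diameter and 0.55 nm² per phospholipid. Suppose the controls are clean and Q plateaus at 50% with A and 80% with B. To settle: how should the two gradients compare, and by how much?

Let's start with the volume, since a minute of bath sonication will leave mixed sizes and some multilayered vesicles. We have about 1.3 mM lipid, and if we assume single shells 100 nm across, they enclose roughly 3.5 µL per mL. That makes the volume term about 2.5, before column dilution. If our geometry is wrong threefold, which is plausible, each gradient shifts by about 0.5 units. But A and B get aliquots of the same batch, so the error cancels when we subtract. To erase the difference, B would have to enlarge the accessible volume fourfold relative to A, which is unlikely for a small dose of carrier.

Next, does anything run out? Assuming a few micromolar dye, 80% uptake puts roughly 1 mM inside. Trapped ferricyanide at a typical few tens of millimolar can generate far more protons than that dye takes up, and millimolar external ascorbate would be in large excess. Ferricyanide could eventually be exhausted, but if that alone set the plateau, both carriers would reach about the same level. Different plateaus suggest different balances between proton delivery and leakage, so we are comparing gradients achieved, which need not be proportional to turnover rates.

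We should also consider dye binding to the negatively charged membrane, which can inflate apparent gradients. The clean no-carrier and uncoupler controls argue against much gradient-independent quenching, and any proportional enhancement from binding largely cancels with identical lipid. At 50% and 80%, we are also comfortably short of complete quenching, where the formula becomes unstable.

So we subtract: log(80/20) − log(50/50) = log 4 = 0.60. B sustains a gradient about 0.6 pH units larger than A, acidic inside, corresponding to about four times the internal proton concentration at the same external pH. The absolute values, roughly 2.5 and 3.1 for our assumed geometry, are much less certain than that difference.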